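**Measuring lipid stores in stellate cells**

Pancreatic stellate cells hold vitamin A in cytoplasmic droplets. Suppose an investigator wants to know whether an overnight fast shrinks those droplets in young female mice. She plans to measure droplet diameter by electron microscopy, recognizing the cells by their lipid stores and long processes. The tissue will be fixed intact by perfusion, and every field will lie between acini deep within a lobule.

Conventional identification is sufficient here. Mistaken identity arises when mouse pancreas is digested, separated on a density gradient and cultured, because the resulting cultures include mesothelial cells from the organ's surface.

In this design, fixation holds every cell in place, and the fields lie away from that surface. Mesothelium has no opportunity either to separate with stellate cells or to multiply among them. The investigator should identify the cells by morphology as planned, average droplet diameter for each mouse, and compare the fasted and fed groups.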